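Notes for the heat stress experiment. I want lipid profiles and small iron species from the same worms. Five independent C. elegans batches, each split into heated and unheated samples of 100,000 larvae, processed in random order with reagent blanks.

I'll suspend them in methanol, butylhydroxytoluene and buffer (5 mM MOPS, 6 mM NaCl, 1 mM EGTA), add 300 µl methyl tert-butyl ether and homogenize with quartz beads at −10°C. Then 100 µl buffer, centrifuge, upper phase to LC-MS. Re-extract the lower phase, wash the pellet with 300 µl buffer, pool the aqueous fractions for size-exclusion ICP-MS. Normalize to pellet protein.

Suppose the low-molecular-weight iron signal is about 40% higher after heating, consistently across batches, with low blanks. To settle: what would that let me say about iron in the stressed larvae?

ICP-MS counts iron atoms regardless of oxidation state, and the column sorts them by the size of whatever carries them after extraction. With 1 mM EGTA present, your small-species peak will include iron captured by the chelator, so it need not preserve the original ligands.

Could iron leave with the lipids? Charged iron–EGTA complexes strongly favor water over methyl tert-butyl ether. Some heme or lipid-associated iron could enter the upper phase, but to create a 40% difference from identical pools, the controls would have to lose nearly 30% of their small iron species while heated samples lost none. That is implausible with excess chelator and identical handling.

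The denominator could also raise the signal, if heated pellets held about 30% less protein for the same iron. Methanol and ether precipitate most protein in both groups, and heat aggregation would, if anything, enlarge the pellet. With equal larval numbers this is unlikely, and your raw protein values will show it.

What if the loosely bound pool in the living worms had not changed at all? You would still see a peak, because solvent and EGTA release some protein-bound iron. An equal contribution in both groups would give no increase, and would dilute a real one. To produce your result, heating would have to make iron easier to release, for example by damaging iron–sulfur proteins. That is plausible, and it limits the wording, but it is itself a change in how the worms hold iron.

You could therefore say that heat stress increased extractable, low-molecular-weight iron by about 40% per unit pellet protein, consistent with mobilization into a more chelator-accessible pool. This does not establish more Fe(II), more total iron or a 40% rise in free iron in vivo. Measuring the larger-species peaks and iron in the digested pellet would show whether it reflects redistribution.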